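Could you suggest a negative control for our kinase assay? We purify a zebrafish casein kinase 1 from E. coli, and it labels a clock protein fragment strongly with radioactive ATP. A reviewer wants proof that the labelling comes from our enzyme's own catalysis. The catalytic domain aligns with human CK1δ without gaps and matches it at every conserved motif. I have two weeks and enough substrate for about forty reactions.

Most people would first change the ATP-binding β3 lysine to alanine, and that is the right choice for your enzyme.

That substitution can be unreliable in kinases with unusual conserved motifs or large inserts in the catalytic core. Such an enzyme may keep something like half its activity, so several mutants have to be compared before one is chosen. Your domain lines up with CK1δ without gaps and shares all its motifs, so you can expect activity near background from a single construct.

Locate the lysine in your alignment, mutate it and confirm the clone by sequencing. Purify the mutant exactly as you do wild type, and include an empty-vector mock preparation. Check on a stained gel that both proteins are intact and equally loaded. Run a short time course, then assay all three preparations in triplicate within the linear range. Report the remaining activity as 100 × (mutant − mock) / (wild type − mock). Labelling that falls to about the mock level answers the reviewer, and the work fits within your forty reactions.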